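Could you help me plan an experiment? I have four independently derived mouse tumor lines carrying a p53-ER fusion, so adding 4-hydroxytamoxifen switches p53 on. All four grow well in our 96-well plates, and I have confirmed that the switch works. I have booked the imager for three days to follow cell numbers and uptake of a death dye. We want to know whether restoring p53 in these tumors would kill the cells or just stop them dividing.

Imaging cells on plastic is the usual approach, but it can miss p53-driven killing entirely. Kras-driven mouse lung tumor cells can simply arrest as monolayers, yet both arrest and undergo apoptosis in Matrigel, as they do in tumors. A staurosporine control won't warn you, because it doesn't test whether the culture permits death through p53.

Make 3D culture your main experiment, with monolayers alongside.

1. Embed about 5,000 cells per well of a chambered coverslip in cold Matrigel and medium, mixed 3:2. Set at 37°C and cover with medium. Adjust seeding so control colonies stay separate.
2. After about 48 hours, add 100 nM 4-hydroxytamoxifen or vehicle, refreshing daily. Treat cells lacking the fusion in both formats to exclude drug toxicity.
3. After 72 hours of treatment, stain with calcein AM and ethidium homodimer. Keep gels intact, since extraction may lose dead cells. Calculate dead / (live + dead) across several focal planes.
4. Fix parallel gels in 2% paraformaldehyde, then 1% glutaraldehyde, for an hour each. Quench the autofluorescence and check the background. Permeabilize, block, and stain overnight for cleaved caspase-3, starting at 1:200.
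5. Pulse separate wells with EdU to measure arrest. For flow cytometry, dissolve gels in cell recovery solution for 45 minutes at 4°C, then trypsinize.

For each line, compare treatment with vehicle within each format. Report apoptosis when both the dead fraction and caspase staining rise, provided death isn't confined to the centers of large colonies, where it can be spontaneous. Arrest may accompany it. If only the gels show death, present both results, labeled by format.

This advice rests on one mouse model, and other labs' results are mixed. Your paired cultures will show whether it applies to your lines. If possible, confirm with TUNEL and Ki67 staining of tumors.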